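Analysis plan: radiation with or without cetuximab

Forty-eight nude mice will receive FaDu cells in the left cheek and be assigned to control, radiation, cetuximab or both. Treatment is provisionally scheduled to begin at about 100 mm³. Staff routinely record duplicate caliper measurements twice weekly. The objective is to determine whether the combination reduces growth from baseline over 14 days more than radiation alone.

**Basis of measurement.** Eligibility, allocation and fold-change will rest on CT. Calipers enclose cheek muscle and can return 100 mm³ when tumor is nearly absent, regardless of duplication or blinding. They could therefore admit tumor-free animals, hide unequal groups and compress apparent growth.

1. **Acquisition.** Mice will undergo non-contrast cone-beam CT, five at a time with 0.2 mm voxels, before allocation and at each follow-up.

2. **Segmentation.** Because tumor resembles surrounding soft tissue, volumes will be derived automatically from asymmetry. Software will threshold teeth and bone for landmarks, straighten the head and register it to its mirror image. It will subtract healthy-side tissue, filter the excess-thickness map and sum the volume, correcting for warped voxel sizes. This requires tumors confined to one side.

3. **Quality control.** All overlays will be inspected. Repositioned rescans will estimate repeatability, and blinded measurements of tumor-free cheeks will establish each instrument's detection floor.

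4. **Allocation.** The starting size will be reset above the CT floor, recognizing that an imaged 100 mm³ may arrive considerably later than the caliper equivalent. Eligible mice will be ranked by imaged volume and randomized in blocks of four.

5. **Outcome.** Day-14 CT volume will be divided by baseline CT volume, which must lie well above rescan error. Log ratios will be compared between arms.

6. **Agreement.** Caliper-minus-CT differences will be plotted against size across all sessions. No conversion factor will be applied.

7. **Contingency.** If imaging is unavailable, all mice will be randomized on day 10 after implantation and compared by absolute volume 14 days later. Fold-change and exclusions based on small readings will be dropped. The measurer will see neither treatment nor previous values.

**Limitations.** Support for this approach is narrow, CT's absolute accuracy is unconfirmed, and the contingency rests on reasoning alone. Steps 3 and 6 provide local checks of repeatability and agreement.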